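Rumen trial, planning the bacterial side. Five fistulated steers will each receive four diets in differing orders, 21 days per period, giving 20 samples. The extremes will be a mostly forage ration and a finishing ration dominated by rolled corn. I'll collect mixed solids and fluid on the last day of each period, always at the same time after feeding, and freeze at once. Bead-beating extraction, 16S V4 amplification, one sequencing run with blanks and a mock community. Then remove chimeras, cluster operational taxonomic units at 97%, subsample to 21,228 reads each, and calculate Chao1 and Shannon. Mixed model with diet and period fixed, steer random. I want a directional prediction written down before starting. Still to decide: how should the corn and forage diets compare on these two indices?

If this trial gave a misleading answer despite clean blanks and an accurate mock community, the likeliest unseen step would be sampling. Solids and fluid carry different communities, and their proportions in a sample can shift with diet. Reversing the comparison, however, would require a large bias, such as nearly fluid-only forage samples. Collecting both phases consistently makes that unlikely.

Carryover would also escape those controls. Yet 21 days allows most of the community shift to occur, and with differing diet orders, any remainder would mainly narrow the contrast. Finally, residual sequencing errors create singletons that inflate Chao1, but one run, chimera removal and equal depth should make that inflation broadly similar across diets. It affects absolute richness much more than the ranking.

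The biological effect should outweigh these influences. Rolled corn supplies rapidly fermented starch, lowers rumen pH and favours a narrower set of starch and lactate users, while acid-sensitive fibre degraders decline. Forage offers more varied substrates at a milder pH.

The prediction to record is that both Chao1 and Shannon will be lower on the corn finishing ration than on the forage ration, reflecting fewer taxa and greater dominance by a few.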